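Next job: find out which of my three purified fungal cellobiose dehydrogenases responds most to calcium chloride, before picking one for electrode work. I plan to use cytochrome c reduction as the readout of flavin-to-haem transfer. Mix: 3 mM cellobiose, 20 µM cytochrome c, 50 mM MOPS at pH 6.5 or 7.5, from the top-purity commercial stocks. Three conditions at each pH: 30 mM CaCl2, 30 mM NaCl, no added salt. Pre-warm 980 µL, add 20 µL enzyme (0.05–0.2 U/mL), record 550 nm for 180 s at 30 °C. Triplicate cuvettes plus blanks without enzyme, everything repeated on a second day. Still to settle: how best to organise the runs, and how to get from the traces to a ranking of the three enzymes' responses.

The main constraint on the traces is the supply of cytochrome c. Reducing all 20 µM gives an absorbance change of about 0.4. After fiftyfold dilution, the enzyme should consume roughly 1–4 µM per minute, so fivefold stimulation could exhaust the acceptor within a minute. A full 180-second fit would understate the strongest response, but initial slopes avoid this.

The salts also differ in ionic strength: 30 mM CaCl2 contributes 90 mM, three times the NaCl control. This does not affect which enzyme responds most to calcium chloride, although attributing the effect to calcium itself would require a 90 mM NaCl control.

The plan can therefore deliver the ranking. Pilot each enzyme with calcium to choose a dilution, then run three blocks daily, each containing all 18 combinations in random order, with matching blanks. Fit roughly the first 0.05–0.08 absorbance units, subtract the blank slope, and convert using about 20 mM⁻¹ cm⁻¹, correcting for dilution. Rank by the CaCl2/no-salt rate ratio, calculated within each day and separately at each pH. Report the NaCl ratio and absolute rates alongside, using the absolute increase where the baseline is indistinguishable from the blank. Take forward the strongest responder with useful activity at the intended electrode pH.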